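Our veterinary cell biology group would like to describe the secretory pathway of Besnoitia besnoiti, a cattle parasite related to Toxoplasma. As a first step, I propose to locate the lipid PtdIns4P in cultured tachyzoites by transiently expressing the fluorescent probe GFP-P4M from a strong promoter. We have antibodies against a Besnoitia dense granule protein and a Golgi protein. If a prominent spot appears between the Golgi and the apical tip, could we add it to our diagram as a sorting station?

Only after testing whether the probe put it there. In cultured RH-strain Toxoplasma tachyzoites, high P4M expression often causes small vesicles bearing dense granule cargo to collect in an apical spot. Whether Besnoitia responds alike is unsettled, but if it does, your sorting station could be an artefact, however healthy the culture looks.

About a day after transfection, stain a dish with your granule antibody, which takes the place of the GRA3 stain used in Toxoplasma. Select some 50 parasite vacuoles each with strong, weak and no GFP. Judge clustering from the antibody image alone, and let the untransfected group define the baseline for your species.

If the rates agree, keep P4M and place the spot relative to your Golgi marker. If clustering increases with GFP, treat the spot as induced. The first things to try are dim cells or the weaker PtdIns4P binder GOLPH3, both of which work in RH Toxoplasma. Score those the same way, and draw your diagram from parasites whose cargo matches the untransfected pattern.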